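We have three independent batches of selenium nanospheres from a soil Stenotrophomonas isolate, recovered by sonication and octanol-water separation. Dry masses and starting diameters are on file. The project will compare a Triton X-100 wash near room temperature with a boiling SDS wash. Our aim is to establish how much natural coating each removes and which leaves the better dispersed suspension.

Rationale. Ranking the washes by harshness could select the wrong one. Triton removes less of the lipid-rich cap, yet can cause more aggregation. After SDS, diameter may show no significant change or rise with cap loss, even for one strain, for unknown reasons. Composition and aggregation will therefore be separate outcomes.

Treatments. Each batch will supply an untreated control, a portion in 2% Triton (27°C, 20 minutes), and portions in 10% SDS held at 100°C for 0, 10 and 30 minutes. All will receive two water washes and be measured in triplicate.

Composition. We will proceed as follows.

1. We will pellet and resuspend the particles and assay supernatants separately, so that released material is not scored as cap.
2. Carbohydrate will be assayed directly on particles, since stripping misses tightly bound sugar, using phenol-sulfuric acid at 490 nm. Standards will contain enough chemically made selenium nanoparticles to match each sample's background absorbance.
3. For protein, particles will be spotted on filter paper, rinsed in methanol, Coomassie-stained and destained. Eluted dye will be read at 595 nm against albumin.
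4. Lipid extracted in 2:1 chloroform:methanol will be assayed by sulfo-phospho-vanillin at 540 nm against oleic acid, which misses saturated fatty acids.
5. Using amounts per milligram of dry particles, we will calculate fraction removed as 1 − treated/untreated.

Aggregation. We will record diameter, polydispersity and zeta potential in water. We will also inspect several electron microscopy fields, because clusters can coexist with single spheres and high polydispersity makes light-scattering diameters unreliable.

Interpretation. A larger diameter will suggest aggregation. A steady diameter will not be taken to mean an intact cap, nor will protein loss be taken to mean bare particles. Because laboratories report mixed results, our own controls will decide the ranking, which will not extend to long-term storage.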